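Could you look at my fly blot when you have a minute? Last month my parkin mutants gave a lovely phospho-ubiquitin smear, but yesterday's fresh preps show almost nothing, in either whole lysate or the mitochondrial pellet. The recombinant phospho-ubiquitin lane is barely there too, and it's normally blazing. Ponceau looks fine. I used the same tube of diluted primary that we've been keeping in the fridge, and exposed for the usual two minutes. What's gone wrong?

My bet is that the diluted primary has gone off. Your recombinant control faded too and Ponceau is fine, which points to detection, so keep those preps.

- Diluted primary loses activity with storage and reuse. Make it fresh from stock in 5% BSA in TBST and incubate overnight at 4°C.
- The secondary or ECL is the next suspect. Use fresh dilutions and substrate, and keep azide out of the secondary because it inhibits HRP.
- If your blocker changed, go back to the original, as milk can weaken some phospho-antibody signals.

To tell them apart quickly, spot 1 µl of diluted secondary onto scrap membrane, add ECL and image it. A bright spot means the HRP, substrate and imager work. If it's dark, try a neighbour's ECL, then their secondary.

Then wash yesterday's membrane and reprobe with fresh primary and the correct species of secondary. There's no need to strip it. If the control stays faint, run a new aliquot of recombinant protein and try another antibody vial. If the control returns without the smear, remake the preps with fresh phosphatase inhibitors and 20 mM N-ethylmaleimide, running last month's lysate alongside if you have any.

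In future, date the diluted antibody and replace it after a week or two, or test it on a dot of recombinant protein first.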